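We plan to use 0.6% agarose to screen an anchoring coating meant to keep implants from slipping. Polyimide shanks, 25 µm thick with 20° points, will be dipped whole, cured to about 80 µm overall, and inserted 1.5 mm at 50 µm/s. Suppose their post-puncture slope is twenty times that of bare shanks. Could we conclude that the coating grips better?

Your treatment changes the object's shape along with its surface. When a leading edge gets fatter, the material ahead may stop parting neatly and start piling up. That produces mounting resistance even if the sides are no stickier.

Dipping roughly triples your tip's thickness and may round its point. You could thus overestimate grip, and select a coating that merely makes entry harder.

So that result wouldn't be enough. Over this distance, fine polyimide tips generally leave straight cracks and nearly flat traces. Thick or blunt tips can produce conical cracks and compress the agarose, which alone can steepen the slope tens of times. Friction can also change force severalfold, and laboratories report differing behaviour, so you need to separate the two in your own setup.

Image both groups during insertion with DiI at 2 mg/mL in ethanol to reveal the cracks. Include shanks coated only behind the tip, and bare ones matching the coated thickness. Then measure pull-out force. Claim better grip in this gel if coated shanks resist withdrawal more at the same crack mode and actual penetration.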